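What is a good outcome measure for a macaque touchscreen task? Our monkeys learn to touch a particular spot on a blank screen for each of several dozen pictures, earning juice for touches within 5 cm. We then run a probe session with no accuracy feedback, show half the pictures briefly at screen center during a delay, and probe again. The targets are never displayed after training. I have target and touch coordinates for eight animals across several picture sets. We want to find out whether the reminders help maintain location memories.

Best answer: Make your main score the distance between the two probe touches for each picture.

A monkey rewarded for touching 3.5 cm off target has no reason to improve, and may retain that spot. Your reminder supplies no correction, so whatever it preserves presumably includes the offset. If that touch later shifts 1.2 cm perpendicular to the offset, distance from the target rises only to 3.7 cm. Most of the change is invisible, and adjusting for first-probe error cannot recover it because that number has no direction either.

I would do this:

1. Remove first-probe touches with errors more than two standard deviations above the animal's mean, since guesses make useless anchors. Match reminded and unreminded pictures on first-probe error.

2. With first touch (x1, y1), second touch (x2, y2) and target (xs, ys), calculate drift = sqrt((x2 − x1)² + (y2 − y1)²) and error = sqrt((x2 − xs)² + (y2 − ys)²). Declare drift primary and error secondary in advance.

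3. Ignoring condition, see whether mean drift is below mean error in most animals. If not, the offsets could be mainly imprecise reaching, and error is safer. Decide this now.

4. Get one difference per animal, unreminded minus reminded mean drift, and test those against zero. Values above zero point to stabilization.

5. See how much random touching contributes. Fit a mixture of a two-dimensional Gaussian around the first touch and a uniform density of 1/screen area, pooling animals if necessary. Label touches remembered when the Gaussian is the more probable source, and compare conditions on that rate. Repeat with the Gaussian around the target.

The support for persistent offsets comes from people, so step 3 is your check that it carries over. Even in people, the sensitivity benefit is uncertain, and you would need to compare the two effects directly to claim it. Publish both scores, and lead with error if your real interest is whether the monkeys touch the right place.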